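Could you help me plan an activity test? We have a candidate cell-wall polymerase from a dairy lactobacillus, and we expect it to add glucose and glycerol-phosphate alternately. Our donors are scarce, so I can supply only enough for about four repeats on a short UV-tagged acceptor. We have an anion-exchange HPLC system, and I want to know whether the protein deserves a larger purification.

Most people would look for later HPLC peaks, but treat an unmoved peak as inconclusive. In Cps7D's galactose/glycerol-phosphate system, the sugar's earlier shift roughly cancels glycerol-phosphate's later shift, hiding several repeats. Whether your glucose repeat does likewise is untested.

Run the reaction on 25% PAGE beside unreacted acceptor and a no-acceptor reaction, since polymer made from scratch also stains. Stain with Alcian blue/silver. If no extension appears, look for HPLC shifts with each donor alone before calling the protein inactive. Scale up the purification once you see acceptor-dependent products.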